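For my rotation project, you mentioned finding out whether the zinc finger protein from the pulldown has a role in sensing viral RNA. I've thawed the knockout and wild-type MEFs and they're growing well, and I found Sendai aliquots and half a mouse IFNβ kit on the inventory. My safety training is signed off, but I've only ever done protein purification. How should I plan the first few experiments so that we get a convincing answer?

Start by finding a Sendai dose that works in wild-type cells, then compare the lines, and finally test whether restoring the protein reverses any difference. This week, confirm the knockout, test for mycoplasma, and check that the kit is in date and still has usable standard. Ask someone to take you through your first infection and RNA prep.

For the pilot, seed about 100,000 cells per well in 12-well plates. Next day, give mock treatment or 10, 50 and 150 HA units/ml, assuming the stock is Cantell strain. Collect RNA at 6 hours for Ifnb1, Ifit1 and Hprt qPCR, and choose a dose that induces strongly without saturating. Thaw virus on ice and avoid refreezing it.

Then compare equally dense cultures of both lines at 0, 4, 8 and 24 hours on three separate days, adding Sendai N qPCR to check infection. Include transfected 5′-triphosphate RNA to test RIG-I without infection, since wild-type Sendai may hide a partial interferon defect. Also measure Il6 and non-α4 Ifna to catch NF-κB and IRF7 defects that Ifnb1 and Ifit1 can miss. Freeze supernatants at −80°C and run the mock and 24 hour samples together, after checking the dilution on one strip, since half a kit goes quickly.

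If the lines differ with either stimulus, repeat it after re-expressing the protein alongside an empty vector control, because MEF lines often vary for unrelated reasons. Transfected DNA will then test specificity. If they match, try transfected long poly(I:C) before giving up, as Sendai mainly tests RIG-I and could miss a role with MDA5. Try Sendai lacking its C or V interferon antagonist too, if we can get it.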